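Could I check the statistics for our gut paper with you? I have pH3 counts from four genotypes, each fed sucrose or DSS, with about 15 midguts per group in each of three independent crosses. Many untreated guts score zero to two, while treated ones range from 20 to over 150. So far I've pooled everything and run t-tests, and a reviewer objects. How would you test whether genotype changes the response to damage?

I'd fit a negative binomial mixed model and test the genotype by treatment interaction, which directly asks whether genotype changes the response. Pooled t-tests miss that comparison and ignore both the skewed counts and the grouping by cross.

1. Keep one row per gut, with raw count, genotype, treatment, replicate and vial.
2. In R's glmmTMB, fit `count ~ genotype * treatment + replicate + (1 | vial)` with `family = nbinom2`. Make replicate a fixed factor, since three levels estimate a variance poorly, and give each vial a unique ID.
3. Compare this with the model lacking the interaction, using a likelihood ratio test.
4. Use emmeans to compare each genotype's DSS/sucrose fold change with the control's, reporting ratios, confidence intervals and Holm-adjusted p-values.
5. Check residuals with DHARMa. Many zeros at baseline don't by themselves require zero inflation.

Report the absolute means too, because baselines near zero make fold changes unstable. Plot every gut, coloured by replicate, with replicate means overlaid.

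If the model won't converge, take the log of each group's mean within each cross and run a two-way ANOVA on those 24 values, with replicate as a block. Either way, state that there were three independent crosses.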